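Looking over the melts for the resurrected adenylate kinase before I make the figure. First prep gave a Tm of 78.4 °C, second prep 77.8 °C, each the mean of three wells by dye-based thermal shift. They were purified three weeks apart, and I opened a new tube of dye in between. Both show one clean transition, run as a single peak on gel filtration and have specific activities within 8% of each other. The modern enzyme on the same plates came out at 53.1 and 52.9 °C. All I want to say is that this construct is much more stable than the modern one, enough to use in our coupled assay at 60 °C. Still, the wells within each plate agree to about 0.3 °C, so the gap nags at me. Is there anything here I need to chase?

No, there is nothing to chase. A 0.6 °C difference between preps is ordinary for a thermal shift assay. Wells on one plate share the same protein, buffer and dye dilution, so they almost always agree more closely than separate experiments do. Your gel filtration and activities show that the preps are equivalent, and the gap is tiny beside the 25 °C advantage over the modern enzyme.

For the figure, I would do the following:

1. Show a representative normalized melt for each enzyme, with both Tm measurements plotted as individual points alongside.
2. Report apparent Tm values of about 78 and 53 °C, stating that the ancestor was measured as two independent preps with three wells each. Avoid pooling the wells as six independent replicates.
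3. Give the buffer, protein and dye concentrations, ramp rate and any nucleotide present, since these affect the value.

With about 18 °C of headroom, I would go ahead at 60 °C. A linear rate over your usual read time in the first run will confirm that the enzyme lasts long enough. If the trace bends early, look first at substrate depletion and the coupling enzymes, since standard mesophilic ones such as rabbit muscle pyruvate kinase and lactate dehydrogenase can fade at that temperature. Set the buffer pH for 60 °C too, especially if you use Tris.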